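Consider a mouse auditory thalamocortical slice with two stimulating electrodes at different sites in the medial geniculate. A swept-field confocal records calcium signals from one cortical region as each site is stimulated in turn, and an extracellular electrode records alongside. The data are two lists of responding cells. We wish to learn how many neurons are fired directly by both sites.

Each list arises from two sources, thalamically driven spikes and spikes during recurrent bursts (UP states), which slow calcium signals merge. Let direct spiking require current D and bursting require current U.

Isolating direct cells requires a current I satisfying D ≤ I < U. Here, however, U is often below D, so no such current exists. Strong shocks inflate the overlap through shared bursts, and weak shocks nearly empty both lists.

We must therefore raise the burst threshold to U′, using phosphate-free, sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂. For each electrode, choose a strong I with U < I < U′: four pulses at 40 Hz should reliably evoke sustained layer 5 firing in normal ACSF, but never in high divalents. An unchanged early field potential confirms that the input remains.

Then rebuild each list in high divalents, averaging at least nine trials and requiring ΔF/F above three baseline standard deviations over about 130 ms. Intersect the lists.

Divalents also raise spike threshold, so some targets may drop out. Because U < D rests on little evidence, patch cells across intensities, checking monosynaptic timing too.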